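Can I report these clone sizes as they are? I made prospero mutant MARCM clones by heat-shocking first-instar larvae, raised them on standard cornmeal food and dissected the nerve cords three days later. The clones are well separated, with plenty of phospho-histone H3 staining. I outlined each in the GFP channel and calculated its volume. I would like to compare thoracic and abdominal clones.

Yes, use your GFP volumes. The label becomes unreliable when prospero clones are induced late and then spend about a week in larvae that cannot pupariate. Many neuroblasts then turn quiescent-like and lose GFP, so they have to be found by Miranda staining. Yours were induced early and fixed after just three days of normal development, while still growing, so that cause is absent. Apply the same segmentation settings to both regions and compare the volumes, treating the animal as your unit of replication.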